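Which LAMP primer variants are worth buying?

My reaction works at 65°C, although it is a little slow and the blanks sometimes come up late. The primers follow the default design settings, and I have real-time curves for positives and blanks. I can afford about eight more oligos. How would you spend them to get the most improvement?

Most people try variants that keep F1c and B1c around 20-22 nt and Tm 65°C, but faster or cleaner designs often lie well below that window. Buy four FIP/BIP pairs, cutting both segments from their 5′ ends to about 17, 15-16, 14 and 12 nt (segment Tm roughly 57, 52, 47 and 40°C). Change nothing else. Short stems probably hold because they fold intramolecularly. The ranges are provisional and each set differs, so run all four with replicate positives and blanks for 90 minutes. Among those whose worst blank is cleanest, keep the fastest.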